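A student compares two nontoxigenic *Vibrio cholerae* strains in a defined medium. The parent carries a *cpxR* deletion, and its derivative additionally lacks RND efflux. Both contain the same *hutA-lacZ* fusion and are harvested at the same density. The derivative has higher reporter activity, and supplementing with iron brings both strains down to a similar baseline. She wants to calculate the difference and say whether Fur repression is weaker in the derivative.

Reporter activity reflects promoter output, so start by writing A = B × F × C. Here B is the fully repressed activity, F is the fold relief of Fur repression, and C is the fold induction through the Cpx envelope stress response. Dividing the derivative's activity by the parent's cancels B and leaves the ratio of F values multiplied by the ratio of C values.

That second ratio causes trouble when CpxR is present. In LB, efflux loss then raises *hutA* through Cpx while other Fur targets stay flat, and iron lowers the signal by quieting Cpx.

Both of these strains lack *cpxR*, however. C equals 1 in each, giving A(derivative)/A(parent) = F(derivative)/F(parent). The response to iron cannot run through CpxR either.

The student can therefore use the ordinary calculation. She subtracts blanks, normalizes for reaction time, volume and cell density, and reports the activity ratio with its uncertainty across independent cultures. The elevated, iron-reversible signal supports weaker Fur repression, consistent with less available iron in the derivative in this medium.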